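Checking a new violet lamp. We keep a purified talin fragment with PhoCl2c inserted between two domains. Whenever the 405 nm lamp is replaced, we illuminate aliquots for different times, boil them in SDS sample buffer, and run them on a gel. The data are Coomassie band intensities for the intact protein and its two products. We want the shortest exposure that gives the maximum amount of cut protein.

A hasty reading would go wrong if it took cleavage to mean prompt mechanical release in a living cell. Tension cannot be counted on to separate PhoCl2c quickly there, so such experiments call for AsLOV2-Zdk2, preferably V416L, under weak 458 nm pulses. Our samples are boiled in SDS, which separates any cut fragments, and we ask only about backbone cleavage. The ordinary gel assay is therefore correct.

1. Illuminate equal volumes at one concentration and lamp distance, so that only exposure time varies.
2. Include an unlit aliquot, because it reveals breakage from storage or boiling.
3. Boil and load all samples alike, keeping bands within the stain's linear range so that intensity tracks protein mass.
4. Subtract background and divide the summed product intensities by the total of product and intact bands. This estimates the fraction cut while correcting for loading.
5. Plot that fraction against time and adopt the earliest exposure on the plateau, since further light adds damage without adding product.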